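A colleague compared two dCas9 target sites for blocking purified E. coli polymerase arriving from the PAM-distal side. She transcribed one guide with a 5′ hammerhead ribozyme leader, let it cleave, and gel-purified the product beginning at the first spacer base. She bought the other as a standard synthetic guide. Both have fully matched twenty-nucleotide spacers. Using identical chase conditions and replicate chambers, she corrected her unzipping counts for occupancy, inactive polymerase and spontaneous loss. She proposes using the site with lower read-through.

Her comparison is sound. Extra 5′ sequence matters when it remains on the guide during a PAM-distal collision. If it is unpaired, it weakens the block, probably by helping the RNA peel from the DNA, and a good site can then look poor. Here the leader was cleaved off and removed before dCas9 was loaded. Both guides start at a paired spacer base, so neither has a tail to account for, and no redesign or tail control is needed.

She should finish in the usual way. She can calculate corrected read-through for each chamber, average it for each site, and report the difference with a confidence interval that reflects variation between chambers. Her matched chase conditions make the sites comparable, and her corrections already remove templates that looked transcribed through without any collision.

If the interval excludes zero, she should take the site with lower read-through and confirm it with the routine bulk run-off assay. If the interval is too wide to decide, she should collect more collisions with the same guides.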